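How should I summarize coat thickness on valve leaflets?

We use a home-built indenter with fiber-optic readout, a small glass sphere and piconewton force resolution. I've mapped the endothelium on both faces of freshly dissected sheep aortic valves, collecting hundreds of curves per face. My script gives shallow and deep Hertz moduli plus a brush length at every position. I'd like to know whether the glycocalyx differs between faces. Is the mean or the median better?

Neither works until you know which positions had glycocalyx. Dissected endothelium tends to be patchy, and your script will assign a length even to an exposed cell, interpreting its stiffening with depth as a little brush on a hard substrate. That comes from the sample and model, so it affects your indenter just as it does an AFM. A face with more exposed cells will simply look thinner.

Take log brush length and log deep modulus for all positions, including those with no modulus plateau. Run a Gaussian mixture with two components from many random initializations and retain the best fit. Assign each position to its more probable component, treating long and soft as coated.

For each face of each animal, give the percentage coated and the geometric mean length among coated positions. Elsewhere, throw away the length and use the shallow modulus for stiffness.

Support so far is modest and comes from mouse aorta. You'll get two components regardless, so confirm that your scatterplot shows two clouds and that neighboring positions tend to share labels.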